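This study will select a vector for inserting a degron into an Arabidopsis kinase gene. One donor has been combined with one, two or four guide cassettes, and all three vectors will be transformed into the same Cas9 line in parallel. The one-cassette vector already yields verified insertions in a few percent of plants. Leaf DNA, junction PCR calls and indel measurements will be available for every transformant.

Vectors will be ranked by the fraction of transformants with a correct full-length allele amplified from outside both arms. Junction calls will be reported separately, since they can hold steady while precise yield drops severalfold.

We will retain one cassette unless another vector clearly beats it. At efficient targets, additional cassettes of either the same or different guides can harm yield without improving cutting, and benefits seem confined to poor targets. Because evidence is limited and inconsistent across laboratories, we will check indel frequency and test precise yield for a trend across cassette numbers.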